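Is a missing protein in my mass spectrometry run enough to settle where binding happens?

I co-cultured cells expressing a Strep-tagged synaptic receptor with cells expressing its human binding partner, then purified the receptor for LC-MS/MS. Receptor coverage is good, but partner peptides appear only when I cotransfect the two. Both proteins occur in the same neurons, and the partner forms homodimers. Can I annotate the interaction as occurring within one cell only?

Your partner self-associates and naturally shares a membrane with the receptor. Capturing a neighbour's copy could therefore require a resident copy, which your receptor cells were never given. Deeper sampling cannot replace it.

Hold the annotation. Co-culture cells expressing receptor plus mouse partner with cells expressing human partner. Quantify only peptides unique to the human version, divided by recovered receptor, using a host without endogenous human partner. Include no-bait, empty-vector-neighbour and mixed-lysate controls. This requirement is thinly documented, so test for it by running your original co-culture in parallel.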